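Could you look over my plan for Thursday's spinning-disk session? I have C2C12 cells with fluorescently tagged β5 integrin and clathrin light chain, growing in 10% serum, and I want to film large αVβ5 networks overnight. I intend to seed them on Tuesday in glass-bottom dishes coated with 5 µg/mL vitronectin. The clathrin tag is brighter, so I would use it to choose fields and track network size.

Seed on a thin layer of fibrillar collagen I instead, made by neutralizing cold collagen and polymerizing it at 37 °C. It yields networks in one to three days. Vitronectin needs around ten, so on Thursday you would mostly film focal adhesions. This timing rests on example images, so inspect a spare dish on Wednesday.

Choose fields and track size with β5, then fix and confirm that the structures contain stonin1. Networks are largely free of clathrin, so your brighter channel would follow only their plaques. Measure those separately.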